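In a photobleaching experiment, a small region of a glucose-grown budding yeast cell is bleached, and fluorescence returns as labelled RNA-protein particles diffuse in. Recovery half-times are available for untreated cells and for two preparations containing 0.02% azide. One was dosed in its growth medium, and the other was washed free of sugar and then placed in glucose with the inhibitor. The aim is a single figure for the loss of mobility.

For diffusion-limited recovery in a fixed geometry, the half-time t is proportional to 1/K, where K is the diffusion coefficient. The loss of mobility is therefore S = 1 − t(untreated)/t(treated).

Now K depends on the state of the cytoplasm, including its ATP, pH and crowding. Averaging the preparations assumes that equal doses produce equal states. They do not, because direct dosing acidifies the cytosol more than dosing after a wash. For mRNPs, expect S near two thirds by the first route and one third by the second, corresponding to recovery about three times and one and a half times as long. A pooled S would mainly reflect how many cells came from each preparation.

It follows that S must be calculated per route. Run the routes together at the same medium pH, add a washed-then-refed control, and report ATP, cytosolic pH and volume beside each value. Use only one route thereafter. Acidity is not a proven cause, and particles vary in sensitivity, so check by bleaching cells brought to the same cytosolic pH with sorbate.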